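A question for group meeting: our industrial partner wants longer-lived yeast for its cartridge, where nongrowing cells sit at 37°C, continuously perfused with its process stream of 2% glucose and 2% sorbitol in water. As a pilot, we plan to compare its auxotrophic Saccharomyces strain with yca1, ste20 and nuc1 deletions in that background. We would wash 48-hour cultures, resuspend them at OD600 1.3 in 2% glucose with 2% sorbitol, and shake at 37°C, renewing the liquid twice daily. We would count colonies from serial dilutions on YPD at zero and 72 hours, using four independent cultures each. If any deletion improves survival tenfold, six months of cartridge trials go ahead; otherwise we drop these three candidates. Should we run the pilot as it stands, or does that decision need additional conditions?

My first worry is that glucose without other nutrients kills stationary yeast quickly at 37°C, whereas the same cells can last a long time in water. That would make this a misleading test of ordinary chronological lifespan. But the partner's cells sit in exactly this sugar mixture at this temperature, so any sugar-induced death is part of what I want the deletions to prevent. Adding the required amino acids or switching to a prototroph would take me away from the application.

Could a deletion look better for a reason that would vanish under perfusion? In a flask, strains might exhaust glucose or accumulate ethanol and acid at different rates. Taking a typical 0.5 g of dry cells per liter at this density, and assuming a generous 1 g of glucose per gram per hour for nongrowing cells, I get 6 g per liter consumed between renewals, out of 20. Glucose should last, and products are removed twice daily. The match to perfusion is imperfect, but I see no particular reason for it to create or erase a tenfold advantage.

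The strains might also start with different viability, cell size or clumping, so equal OD need not mean equal colony counts. Each culture has its own zero-hour count, though, which absorbs those starting differences. If a deletion marker restored a nutritional requirement, could that strain grow and mimic survival? With no nitrogen source, and carryover washed away, it has little scope to do so. Counting colonies also avoids relying on cell death stains, whose response these deletions might alter without saving the cells.

That leaves the single endpoint. Survival could be low by 72 hours, but a typical starting count of around ten million cells per mL gives serial dilutions several orders of magnitude to work with. Survival too high to allow a tenfold gain seems unlikely in warm glucose alone. Four independent cultures should resolve an effect that large, and the cartridge trials will test whether it lasts.

I am fairly confident the pilot supports the decision attached to it. I would run it as it stands.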